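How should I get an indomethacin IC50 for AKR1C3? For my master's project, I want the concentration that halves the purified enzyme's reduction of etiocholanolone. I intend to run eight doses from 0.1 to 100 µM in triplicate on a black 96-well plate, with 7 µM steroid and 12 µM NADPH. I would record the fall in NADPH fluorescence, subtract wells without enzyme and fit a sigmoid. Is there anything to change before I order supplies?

Best answer: Change the readout, and measure the steroid product by gas chromatography–mass spectrometry (GC-MS).

With AKR1C3, etiocholanolone and indomethacin, some enzyme-free wells fade faster than the reactions, particularly near the top of the dose range. Subtracting them gives activities below zero, others far above 100%, and no IC50. The reason has not been pinned down. The same assay gives a Michaelis constant without the drug, so a good substrate curve should not reassure you. GC-MS finds no product in the blanks and gives a usable inhibition curve. A quadrupole time-of-flight instrument does the job.

1. Mix 1.03 µM AKR1C3, 12 µM NADPH, 7 µM etiocholanolone and your indomethacin doses in 0.1 M phosphate-buffered saline (PBS) at 37 °C. Include enzyme-free blanks and drug-free controls with matching solvent.
2. Quench at 1000 seconds with 200 µL cold acetonitrile. Run a time course beforehand, and quench sooner if product does not rise linearly for that long.
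3. Add 10 µL of 0.1 g/L methyltestosterone as the internal standard, then centrifuge.
4. Extract the supernatant with 1 mL PBS and 5 mL tert-butyl methyl ether, and dry the ether layer.
5. Silylate the residue for 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).
6. Quantify the product, 5β-androstane-3α,17β-diol, against standards. Express each amount as a percentage of the drug-free control and fit your sigmoid against log dose.

Expect a midpoint around 5 µM, which your range brackets well. Keep your eight doses, put the product standard and derivatisation reagents on your order, and book GC-MS time.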